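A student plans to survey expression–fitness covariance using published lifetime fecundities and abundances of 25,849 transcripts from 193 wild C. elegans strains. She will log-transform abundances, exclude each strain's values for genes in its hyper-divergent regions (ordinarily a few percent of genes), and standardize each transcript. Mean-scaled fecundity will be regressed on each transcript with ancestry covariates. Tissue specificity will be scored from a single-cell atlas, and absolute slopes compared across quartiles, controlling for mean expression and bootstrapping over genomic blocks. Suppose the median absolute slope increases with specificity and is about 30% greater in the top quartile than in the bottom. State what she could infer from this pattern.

Let's follow one transcript to its slope. First we drop strains in which the gene is hyper-divergent. Fewer strains mean a noisier slope, and taking the absolute value turns noise into apparent strength. If tissue-specific genes lose more strains, we could manufacture a trend. But a 30% rise, even for pure noise, requires about 40% fewer strains, roughly 114 instead of 193, for a typical top-quartile gene. Masking a few percent of genes per strain should barely move that median.

Next we standardize, which removes differences in scale, and adjust for ancestry, which leaves some expression variance behind. That also widens slope errors, but top-quartile genes would need about 40% less remaining variance to explain the whole pattern. A small contribution is more plausible, and the standard errors she already obtains will show its size.

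We can therefore infer that expression of more tissue-specific genes covaries more strongly with laboratory fecundity, after allowing for mean expression and modelled ancestry. That is consistent with stronger directional selection, direct or indirect, on their expression in this environment. Because each slope includes the effects of correlated traits, it doesn't establish that individual transcripts change fecundity or that the same selection operates in nature.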